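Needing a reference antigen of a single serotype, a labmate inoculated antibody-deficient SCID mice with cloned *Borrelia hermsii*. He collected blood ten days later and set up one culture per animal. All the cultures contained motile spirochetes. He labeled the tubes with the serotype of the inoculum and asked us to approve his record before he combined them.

We cannot approve those labels yet. These bacteria switch serotype spontaneously, even where no antibodies act, so most of his cultures probably hold variants alongside the founder. He should compare each culture's vmp expression locus with the inoculum's, looking for extra restriction fragments and double sequencing peaks, and combine only those pure enough for his assay. Next time he should collect sooner. Evidence on timing is sparse, and day 3 is supported only by undetectable switching in immunocompetent animals, so he should check it by typing serial SCID samples.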